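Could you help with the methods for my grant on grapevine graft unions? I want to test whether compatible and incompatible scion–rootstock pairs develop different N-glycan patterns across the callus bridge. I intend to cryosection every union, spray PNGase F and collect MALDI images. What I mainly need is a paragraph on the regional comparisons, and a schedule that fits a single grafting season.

Your comparisons need detectable glycans, so revise the preparation first. Soybean nodules produce dozens after formalin fixation and paraffin embedding, but no identifiable ones as fresh-frozen sections. Whatever lies behind that, a whole grafting season is too much to stake on cryosections. I would write:

"Unions will be fixed in 10% formalin for 24 hours, embedded in paraffin and sectioned at 7 µm. After dewaxing, rehydration and 30 minutes of steaming in citraconic buffer near pH 3, slides will be dried without a water exchange and digested with PNGase H+. This combination broadens glycan coverage relative to the conventional PNGase F procedure.

"Because findings are mixed across laboratories and woody tissue may respond differently, we will first compare the number and distribution of glycans in matched frozen and embedded unions, using one enzyme batch and including a water-exchanged paraffin slide. We will then compare relative glycan intensities in scion, callus and rootstock between pairings, treating each graft as a replicate."

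Schedule the pilot before grafting, and budget for paraffin throughout, switching only if frozen unions perform equally well.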